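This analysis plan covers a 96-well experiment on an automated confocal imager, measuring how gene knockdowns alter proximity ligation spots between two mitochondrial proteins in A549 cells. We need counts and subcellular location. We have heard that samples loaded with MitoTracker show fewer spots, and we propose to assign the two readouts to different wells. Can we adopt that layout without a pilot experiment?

Counts will come from dye-free wells, imaged through the full cell depth and maximum-projected. We will apply one threshold from negative controls and divide spots by nuclei. Parallel stained wells will show location in single planes.

This layout needs no pilot, although it is a precaution that has not been shown to improve counts. The drop is known from bench experience with HCT116 coverslips, and could reflect the dye or imaging depth. Taking both readouts from one well would first require a matched dye-versus-vehicle check. We will adopt separate wells from the first plate.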